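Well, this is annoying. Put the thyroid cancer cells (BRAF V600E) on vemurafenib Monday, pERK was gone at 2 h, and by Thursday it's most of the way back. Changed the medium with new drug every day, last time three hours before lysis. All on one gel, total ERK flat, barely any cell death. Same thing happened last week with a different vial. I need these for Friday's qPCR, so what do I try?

This is most likely adaptive feedback, which is well described in BRAF V600E thyroid cells. Inhibiting ERK relieves repression of HER3, and neuregulin signalling through HER2/HER3 activates RAS and RAF dimers, which vemurafenib inhibits poorly. Fresh drug three hours before lysis and the same result with a second vial make drug failure unlikely, and three days with little death is too quick for resistant clones to take over.

I'd keep the vemurafenib and add trametinib at 10 to 30 nM from the start. Lapatinib at about 1 µM is the better partner if you want to test the HER2/HER3 explanation. More vemurafenib is unlikely to help much.

For this Friday, add trametinib to some of the existing wells now and harvest after 16 to 24 hours, keeping vemurafenib alone and matched DMSO alongside. That should be long enough for direct ERK targets to fall, though it represents renewed suppression after a rebound. If you have spare untreated cells, a 6 to 8 hour vemurafenib treatment gives you a clean early response. Slower changes, such as thyroid differentiation genes, will probably need a new run with the combination for 48 to 72 hours.

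Take a parallel protein well for every condition, and put DUSP6 and SPRY2 on the qPCR plate to show how much ERK output remains. Also skip the medium change just before harvest, because fresh serum can boost pERK once feedback is relieved. Spike drug into the existing medium instead.

To find the driver quickly, give rebounded cells lapatinib for two hours and blot pERK and pHER3. If both fall, HER2/HER3 is responsible. If pERK persists, suspect another receptor, such as EGFR incompletely blocked, FGFR or MET, and rely on trametinib, with an ERK inhibitor such as SCH772984 as the fallback. If your question is what vemurafenib alone does, the current cells are usable, provided you report them as the adapted state.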